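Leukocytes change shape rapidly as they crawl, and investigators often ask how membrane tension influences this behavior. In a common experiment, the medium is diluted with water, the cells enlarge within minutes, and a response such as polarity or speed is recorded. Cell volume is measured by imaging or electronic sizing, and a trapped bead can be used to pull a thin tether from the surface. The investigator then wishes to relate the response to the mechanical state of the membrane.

The analysis should begin with an area budget. A roughly spherical cell obeys A/A₀ = (V/V₀)^(2/3), so even a doubling of volume requires only about 60% more surface. A neutrophil stores roughly 100% extra in folds, which appear to open with little change in tension. Mild swelling should therefore be provisionally expected to leave tether force unchanged, whether resting tension is normal or low. Neither enlargement nor the response it produces demonstrates a tighter membrane.

Published findings are not uniform, and each cell type must be tested. Measure force in the same cells before and after dilution, with time-matched volumes, an isotonic sham and a positive control such as Arp2/3 inhibition. Convert force F to apparent tension using T = F²/(8π²κ), where κ is bending rigidity. Report a confidence interval, remembering that small or transient increases can escape detection.

Stronger shocks or scant reserves can still produce a rise. Where none is measured, consider curvature, shape and osmotic side effects, and use an independent deformation such as confinement to help distinguish them.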